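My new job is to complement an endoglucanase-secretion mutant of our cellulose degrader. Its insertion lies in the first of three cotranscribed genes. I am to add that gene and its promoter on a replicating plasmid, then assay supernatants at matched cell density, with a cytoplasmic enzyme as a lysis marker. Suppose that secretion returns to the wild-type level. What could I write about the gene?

Leakage from broken cells comes to mind first, but the lysis marker covers that.

I am less comfortable about putting an intact sequence next to its damaged match. Anything that can merge with the original may fix more than it carries, and the readout won't tell me which fix counted.

My insertion may also silence genes two and three. One crossover could reconnect them to a promoter, and two could remove the insertion. I might then announce a secretion factor when its neighbours did the work.

The plasmid's ability to replicate doesn't protect me. Such single-gene constructs can restore downstream expression, probably by recombination, even in all clones. I'll keep the pellets from the assayed cultures and measure both later transcripts in wild type, mutant, empty-vector and complemented cells. I'll check the complemented locus by junction PCR and with chromosomal primers outside the cloned region. If secretion recovers with those genes silent, I can write that gene one suffices. Otherwise I'll write that the operon is involved and that gene one remains a candidate.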